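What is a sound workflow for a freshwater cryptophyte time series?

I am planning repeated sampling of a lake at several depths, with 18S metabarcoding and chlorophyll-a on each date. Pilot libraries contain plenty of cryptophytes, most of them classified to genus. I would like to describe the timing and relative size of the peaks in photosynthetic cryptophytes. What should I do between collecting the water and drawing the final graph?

Plan to graph cells that you have examined for plastids. It is tempting to strip CRY1 and Goniomonas from the read table and call the rest phototrophs. However, other aplastidic cryptophytes, meaning those with no visible chloroplast, seem to be classified among the photosynthetic genera. They can dominate outside blooms, creating false peaks and altering the heights of real ones.

1. Take two extra aliquots per DNA sample. Store one in Lugol's solution. Treat the other with Lugol, formaldehyde and thiosulfate, then filter it (0.8 µm) within 24 hours and keep it frozen.
2. Use settling chambers to get numbers and dimensions of chloroplast-containing cryptophytes. Biovolume is the sum over taxa of concentration × average cell volume.
3. Perform CARD-FISH, which makes targeted cells fluorescent, on the filters. Use a broad probe such as CryptoB in one hybridization and a CRY1 probe in another, with DAPI as counterstain. Test specificity, and process known phototrophs to ensure their plastids remain detectable.
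4. Classify every probe-positive cell as plastidic or aplastidic by its autofluorescence. Do this on all dates, because the ratio varies too much for one conversion factor.
5. Express each class as a fraction of DAPI-stained eukaryotes and multiply by the total eukaryote concentration. Aplastidic cells minus CRY1 estimates the heterotrophs that survive a CRY1 exclusion.
6. For each depth, present plastidic abundance or biovolume as your result. Add aplastidic cells and reads as distinct traces.
7. Match peak dates and heights against chlorophyll-a, or ideally cryptophyte pigments. A peak found only in reads points toward heterotrophs, although copy number and shifts in other organisms also affect read shares.

This problem has little documentation so far, and the hidden cells' identity has not been confirmed by sequencing them individually. Filtering by name may serve in your lake, but only season-long counts showing few aplastidic cells outside the excluded lineages would justify it.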